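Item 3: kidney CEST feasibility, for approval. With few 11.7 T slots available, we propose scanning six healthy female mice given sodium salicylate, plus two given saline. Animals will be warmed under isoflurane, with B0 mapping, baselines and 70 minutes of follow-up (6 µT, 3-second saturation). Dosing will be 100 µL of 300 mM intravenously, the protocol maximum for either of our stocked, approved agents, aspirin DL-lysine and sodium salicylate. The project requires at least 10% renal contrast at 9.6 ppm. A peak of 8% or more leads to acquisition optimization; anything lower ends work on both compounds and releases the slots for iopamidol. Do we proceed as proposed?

Each injection contains 30 µmol of salicylate, about 1.5 mmol/kg in a 20 g mouse. Contrast near 10% probably needs many millimolar in the kidney, so much depends on where that dose goes.

In blood, some binds albumin, although binding should partly saturate at this dose. The free fraction spreads into other tissues, undergoes conjugation, or enters the renal tubules, where it can be reabsorbed. The signal comes from the hydrogen-bonded phenolic proton, so dilution, protein binding and conjugation at that position could all weaken it.

Could the measurement lose what does arrive? Warming stabilizes exchange rates, B0 mapping handles frequency shifts, and baselines and saline animals reveal drift. The saturation is reasonable for this proton, and 70 minutes should cover an early renal peak. A low result would therefore be fair evidence against sodium salicylate at the permitted dose.

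Would it also count against aspirin DL-lysine? Aspirin has its phenolic position acetylated and produces this signal only after hydrolysis. Since equal doses can yield at most equal amounts of salicylate, it is tempting to treat direct injection as the best case. But that limits the total in the body, whereas the scanner measures concentration in the kidney.

Aspirin starts with different protein binding and transport, is hydrolyzed in blood and tissues, including kidney, and arrives with lysine, which may alter tubular handling. Rapid hydrolysis could make the two curves similar, but the first minutes after a bolus could also produce different renal peaks. Nothing stated establishes which would be higher, so the rule risks discarding a workable agent untested.

Both compounds are stocked and approved, so including aspirin needs no extra slots. Smaller groups cost precision, but three animals should distinguish a few percent from a promising response, which is what this screen requires.

Proceed with the same eight scans, reallocated to three sodium salicylate, three aspirin DL-lysine and two saline. Apply the 8% threshold to each compound separately, and release the slots to iopamidol only if both fall short.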